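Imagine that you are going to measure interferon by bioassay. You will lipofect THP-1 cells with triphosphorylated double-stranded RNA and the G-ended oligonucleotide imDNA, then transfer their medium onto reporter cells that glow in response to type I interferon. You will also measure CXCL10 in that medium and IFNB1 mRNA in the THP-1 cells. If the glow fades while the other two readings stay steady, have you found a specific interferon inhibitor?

Go back to the THP-1 cells and measure whether they are alive and making protein. For viability, set up MTT at 20 hours as a matter of routine. For translation, which you must check whenever interferon falls without its mRNA, give 1 µg/ml puromycin for 10 minutes at 6 hours. Then immunoblot for puromycin and compare it with total protein staining. You want four conditions: untreated, RNA plus imDNA, RNA plus a T-ended control, and cycloheximide as your positive control for shutdown.

Why bother, when CXCL10 looks fine? Because these cells, given this treatment, keep secreting CXCL10 while global translation and viability fall. The interferon message is there, but it is caught in the shutdown. The CXCL10 message stays on polysomes. We do not know how the oligonucleotide sets this off, or how CXCL10 gets away. Your reporter cells see only what was secreted, so changing the detector changes none of this.

Do not settle for eIF2α and S6 phosphorylation, either. Both can look unchanged during shutdown.

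Now, the puromycin blot tells you about overall synthesis. If you want to claim that one transcript escapes, you need an ultracentrifuge. Add 100 µg/ml cycloheximide at 8 hours, separate cytosolic lysate on a 10–50% sucrose gradient, and follow absorbance at 254 nm. Spike four fractions with 1 ng/ml Gaussia luciferase RNA for normalization and do RT-qPCR. You are looking for lost polysomes, with IFNB1 moving lighter and CXCL10 heavier than in the control. Follow the endogenous messages, since reporters carrying CXCL10 untranslated regions can miss the escape.

So make your decision from the cells. If translation and viability are normal, investigate retention, protein stability, assay interference or interferon-specific translation. If both cytokines fall with translation, call it general toxicity and try a lower dose or another batch. If translation or viability falls while CXCL10 holds, discard CXCL10 as a health check and make no claim to a specific inhibitor.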